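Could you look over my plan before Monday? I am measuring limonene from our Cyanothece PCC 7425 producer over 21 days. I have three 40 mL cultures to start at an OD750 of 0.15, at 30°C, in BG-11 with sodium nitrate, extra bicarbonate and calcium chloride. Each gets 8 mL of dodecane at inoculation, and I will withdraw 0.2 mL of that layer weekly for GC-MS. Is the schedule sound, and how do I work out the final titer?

Your schedule is sound. Early dodecane becomes a concern when dilute cultures of this strain depend on urea for nitrogen. It then slows growth enough to make a wait of about three days worthwhile. Your medium supplies nitrate, on which a 20% overlay has little effect on growth, so there is no demonstrated reason to postpone trapping.

Add the 8 mL on Monday as you inoculate, and leave it in place throughout. Follow OD750 in the aqueous phase, taking care to keep solvent droplets out of the cuvette. Measure each weekly sample against limonene standards prepared in dodecane, and multiply its concentration by 0.2 mL to record how much product you removed.

On day 21, measure the volume of the remaining overlay before taking the last sample. Multiply that volume by the final concentration, add the amounts removed on days 7 and 14, and divide by the 40 mL of culture. Micrograms per millilitre are the same as milligrams per litre. Report the mean and spread of your three flasks.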